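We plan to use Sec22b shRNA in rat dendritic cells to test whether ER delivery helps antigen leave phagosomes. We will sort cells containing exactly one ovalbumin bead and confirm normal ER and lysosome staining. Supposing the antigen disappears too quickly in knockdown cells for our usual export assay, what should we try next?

Unequal uptake is the obvious worry, but sorting for one bead takes care of that. My concern is treating a depleted protein as having a single duty, since any others can fail with it and be counted as the first. An alanine meant only to block phosphorylation of phospholipase D1 reportedly abolishes its resting activity too, for unknown reasons.

You could similarly blame missing ER components for poor export when the antigen was simply digested. In mouse dendritic cells, Sec22b shRNA can leave almost no IRAP/syntaxin 6 storage endosomes despite normal ER and lysosomes. IRAP loss alone makes phagosomes mature faster and impairs cross-presentation. Rat cells need checking, so plot both markers against remaining Sec22b in individual cells. If they decline, pulse beads for 20 minutes, chase for zero or 40, and measure phagosomal LAMP1, Rab7 and ovalbumin before invoking ER delivery.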